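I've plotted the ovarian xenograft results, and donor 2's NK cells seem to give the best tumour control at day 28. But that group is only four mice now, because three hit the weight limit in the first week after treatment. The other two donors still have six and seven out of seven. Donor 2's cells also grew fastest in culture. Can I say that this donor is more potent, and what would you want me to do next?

Not yet. Donor 2's cells may be more potent, but the clearer signal is possible toxicity. Your day 28 result describes only the four mice that tolerated treatment, and losing the other three could have biased it.

I'd start with the data you have:

- Plot every mouse's tumour burden and weight, and show survival with all seven included. Compare donors at the last measurement before any removals.
- Check whether the three lost mice had larger starting tumours, which would flatter the survivors, or shared a cage, which could indicate a husbandry problem.
- Review their necropsies and the batch's viability, sterility, mycoplasma and residual T cell results. Week one is early for graft-versus-host disease, so I'd suspect acute toxicity from highly activated NK cells.

Then repeat with fresh expansions, testing donor 2 and a comparator at the full dose, a third and a tenth, alongside vehicle. Randomise by tumour burden, weigh daily, and measure plasma cytokines at 24 hours and blood NK counts weekly. An in vitro killing titration will help separate better killing per cell from faster growth. Better control at a matched, tolerated dose would support your claim.

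If your mice express human IL-15 and the cells came straight from feeders and cytokines, try resting every donor's cells without cytokines for the final two days, so they arrive less activated. This doesn't always prevent early weight loss, so pilot it with donor 2 first, and keep any irradiation light.

For now, you can say, "Donor 2 survivors had the lowest day 28 tumour burden, but three of seven recipients reached the weight-loss endpoint in week one."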